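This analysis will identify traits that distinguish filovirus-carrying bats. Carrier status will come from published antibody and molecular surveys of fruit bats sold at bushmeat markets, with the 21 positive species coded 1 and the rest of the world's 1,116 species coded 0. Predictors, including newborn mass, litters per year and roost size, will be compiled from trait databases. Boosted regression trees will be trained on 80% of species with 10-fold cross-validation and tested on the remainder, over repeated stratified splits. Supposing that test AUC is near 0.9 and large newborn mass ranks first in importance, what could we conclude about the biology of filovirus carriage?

Boosted regression trees find whichever combinations of traits best separate species coded 1 from species coded 0, regardless of how those labels arose. Here, a species can be coded 1 only if it is a fruit bat, is sold at a market, has been tested and has given a positive result. The 1,095 zeros are overwhelmingly species that these surveys could never have sampled, so their carrier status is unknown.

That selection is closely tied to the predictors. Hunters favour large bats, often from accessible communal roosts, and large fruit bats bear large young. Most other bats are small insectivores whose newborns weigh a few grams or less, compared with tens of grams for large fruit bats. Newborn mass would therefore separate the two classes well even if filovirus infection were equally common in every bat species.

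An AUC near 0.9 with newborn mass ranked first is thus just what market sampling alone could produce. Cross-validation and repeated splits offer no protection, because every test set inherits the same selection. The result would show that the model recognises the kind of bat that is sold and surveyed. It would not establish that large newborns, or the life history they represent, favour carriage, although it would not exclude this either. Antibody positives also indicate exposure, which need not mean that a species maintains the virus.

To address the biology, we will restrict the comparison to tested species, contrasting positives with adequately sampled negatives and accounting for numbers tested, assay type, adult mass and phylogeny. We will also fit the same model to whether a species was surveyed at all, since similar performance and trait rankings would show that selection is sufficient to explain the pattern. Conclusions from the restricted analysis will apply only to marketed fruit bats, and extending them will require field sampling across other bat families.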